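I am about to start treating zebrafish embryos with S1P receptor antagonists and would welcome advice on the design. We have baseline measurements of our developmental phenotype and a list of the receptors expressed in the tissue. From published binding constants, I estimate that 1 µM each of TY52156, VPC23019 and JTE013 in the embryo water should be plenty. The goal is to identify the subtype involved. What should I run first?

Both your dose and the drugs' advertised targets come from mammalian pharmacology, so first establish what they block in fish. Working bath concentrations are 50 to 100 times your estimate. Expect TY52156 at 100 µM to be selective for S1pr1, despite its S1PR3 label. VPC23019 at 50 µM appears to cover S1pr1, S1pr2, S1pr3a and S1pr5a. Expect 50 µM JTE013 to resemble vehicle against S1pr2 overexpression.

1. Give separate sets of one-cell embryos 150–300 pg of s1pr1 mRNA, 20 pg of s1pr2, 300 pg of s1pr3a or 300 pg of s1pr5a. Include any other receptors on your list, and titrate to consistent phenotypes.
2. Test each antagonist and vehicle on every set between 5.5 and 24 hours post fertilization.
3. Compare the percentages affected, and select a treatment that rescues only the receptor you intend to block.
4. Confirm your developmental result with transient CRISPR knockout.

The supporting evidence is sparse, and lower doses might work. Put them through the same test, since dilution cannot be assumed to restore mammalian selectivity.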